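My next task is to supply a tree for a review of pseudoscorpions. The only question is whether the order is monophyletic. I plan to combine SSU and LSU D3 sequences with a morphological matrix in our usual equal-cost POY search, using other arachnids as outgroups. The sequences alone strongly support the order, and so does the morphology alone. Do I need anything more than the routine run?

I'd be wary if I were asking which orders belong together. When rRNA is aligned during a combined search, those clades can come and go with the morphological matrix, and I'd fix the structurally aligned sites first.

But I'm asking about one order that each source strongly supports on its own. My answer doesn't hinge on how I combine them, so a structural alignment wouldn't alter it. I'll do the routine run, show its Bremer support beside the two separate analyses, and report pseudoscorpions as monophyletic.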